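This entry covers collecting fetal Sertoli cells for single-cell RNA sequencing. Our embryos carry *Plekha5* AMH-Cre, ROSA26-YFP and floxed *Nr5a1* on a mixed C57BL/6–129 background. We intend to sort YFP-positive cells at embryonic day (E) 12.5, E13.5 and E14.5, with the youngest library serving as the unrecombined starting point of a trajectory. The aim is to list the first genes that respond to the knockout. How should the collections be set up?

The starting library is sorted on YFP, so Cre has already acted in its cells. With this driver and background, essentially all Sertoli cells are labeled by E12.5, earlier than expected.

1. **Check labeling before booking the sorter.** Results vary between labs. Immunostain our E12.5 and E14.5 testes carrying Cre, reporter and wild-type *Nr5a1*, and compare the YFP-positive fractions of Sertoli cells. Any labeling at E12.5 shows prior Cre activity.
2. **Date the protein separately.** Co-stain NR5A1 and YFP at E12.5 and E13.5 in mutants and Cre-positive controls with wild-type alleles. Expect protein in mutant Sertoli cells at the first stage and none at the second. NR5A1 staining alone would therefore make E12.5 look untouched.
3. **Record each event under its own name.** YFP reports recombination of the reporter, and does not date excision of *Nr5a1*.
4. **Rename the starting point.** Calling it unrecombined would misplace every response relative to Cre activity. If our staining agrees, annotate it "reporter on, NR5A1 present" and order the gene responses against the measured loss of protein.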